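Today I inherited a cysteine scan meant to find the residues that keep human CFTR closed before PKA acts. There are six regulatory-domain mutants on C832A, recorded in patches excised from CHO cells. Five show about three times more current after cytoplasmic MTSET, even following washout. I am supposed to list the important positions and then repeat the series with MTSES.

Five matching responses make me wonder about their shared background. MTSET can lift C832A alone two- to threefold, phosphorylated or not, so a lasting tripling proves nothing about my sites. Reports are mixed, so I need identical parent recordings here. I will calculate leak-subtracted F = I(after MTSET)/I(ATP alone) and list only positions significantly above the parent. Convincing ones may reach ten- to twentyfold before PKA. I will drop the MTSES series, since even 50 µM can inhibit this background deeply and irreversibly, and check that on spare parent patches.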